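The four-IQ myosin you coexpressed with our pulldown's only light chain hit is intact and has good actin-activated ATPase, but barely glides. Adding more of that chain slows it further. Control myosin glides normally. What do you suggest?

I suspect the myosin is missing a second kind of light chain, most likely calmodulin. A partly bare lever can leave ATPase intact while transmitting little movement. Extra copies of your hit may then displace host calmodulin from IQ motifs that they fit poorly, explaining the further slowing. A washed pulldown favors the tightest binder and, in EGTA, can miss calmodulin even when it normally fills most sites, so one hit needn't account for all four.

These are the possibilities in the order I would test them.

1. The lever needs a mixture of chains. Preincubate the motor for 15 minutes with 5 µM calmodulin, 5 µM essential light chain (such as MYL6), or both, alongside an untreated sample. Keep the additions and 1 mM EGTA in every wash and the final buffer. Try regulatory light chain next if these fail. If speed recovers, titrate the rescuing chain from 0 to 10 µM to find the plateau, then titrate your hit back in, since renewed slowing supports competition. Coexpress the winning combination and keep the rescuing chain saturating during purification and assays, supplying your hit through coexpression alone.

2. The added light chain stock is causing drag. Aggregates can tether actin, and storage buffer can change salt or calcium levels. Add the same amount to your control myosin, and test the buffer alone. If either slows it, spin and gel filter the stock.

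3. The motor is attached badly or has dead heads. Neither explains the light chain effect well, but either could limit the rescue. Capture it through a tail tag instead of directly on nitrocellulose, and remove dead heads by pelleting with actin and 2 mM MgATP.

If nothing helps, measure what is bound by quantitative SDS-PAGE or native mass spectrometry, since mass photometry can count chains but hardly distinguishes similar ones.

Even if speed recovers, check the native partners. Repeat the pulldown from native tissue or cells using the neck as bait, with brief washes, in 1 mM EGTA and 1 mM calcium in parallel, against a control lacking the IQ motifs. Keep hits from either, since calcium helps retain calmodulin on some necks and strips it from others. Keep gliding assays in EGTA regardless, as calcium can slow the motor.

Should the neck prove fully and correctly occupied, measure ADP release from actomyosin. You may have a naturally slow motor that this chain regulates.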